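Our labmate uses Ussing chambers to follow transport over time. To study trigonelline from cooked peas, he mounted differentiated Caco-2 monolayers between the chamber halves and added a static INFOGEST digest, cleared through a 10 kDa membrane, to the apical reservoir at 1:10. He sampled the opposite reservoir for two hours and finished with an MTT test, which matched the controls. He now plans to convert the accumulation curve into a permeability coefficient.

The coefficient should wait, because these chambers depend on the same cell junctions as ordinary inserts. Enzyme-free 10 kDa filtrate can make those junctions leaky at 1:10 while the cells remain viable, inflating permeability.

The main correction is a 3 kDa membrane. He should clarify pea and water digests (4,500 × g, 10 minutes, 4°C), ultrafilter them (4,000 × g, 60 minutes, 4°C), pass them through 0.22 µm, and freeze them at −80°C. Trigonelline needs measuring on both sides of the ultrafiltration step.

He can then pilot a final reservoir dilution of 1:10 in serum-free, phenol red-free DMEM. A simpler chamber buffer would need its own validation. Using the chamber electrodes, he should divide final by initial transepithelial resistance, then divide that by the same ratio for medium-only chambers. He needs at least 0.80, with viability at least 80% of control, and should otherwise dilute more.

The finer filter has not worked equally well in every laboratory, so he must verify it on his rig.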